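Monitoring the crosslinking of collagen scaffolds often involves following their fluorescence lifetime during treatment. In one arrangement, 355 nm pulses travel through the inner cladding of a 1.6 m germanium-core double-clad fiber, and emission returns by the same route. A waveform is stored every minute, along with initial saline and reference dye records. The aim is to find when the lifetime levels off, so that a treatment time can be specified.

Crop every waveform at the valley preceding the scaffold's pulse, preserving its full rise and decay. The earlier peak is fiber fluorescence, which spectral filters cannot reject. Because it is produced mainly at the launch end, instead of throughout the glass, it can subside during the 16 ns round trip to the scaffold. Left in, it makes changing brightness look like changing lifetime and can displace the plateau. Plot the cropped centroid, less the dye-calibrated delay, against treatment time. Experience across fibers is limited, so first establish that the saline record has settled by the cut.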